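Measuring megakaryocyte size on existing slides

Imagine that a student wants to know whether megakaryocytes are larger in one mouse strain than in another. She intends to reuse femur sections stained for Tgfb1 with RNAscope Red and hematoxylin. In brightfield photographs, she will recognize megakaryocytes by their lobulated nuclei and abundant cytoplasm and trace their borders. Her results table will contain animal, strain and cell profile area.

Reading such slides in brightfield alone is customary, and its weakness emerges when the question is which cells express the transcript. Marrow Tgfb1 then seems largely restricted to strong expressers, although fluorescence of the red product shows signal in most cells. Calling a cell negative requires a TRITC/Cy3 image and a matched negative-probe section.

This student makes no such call. She selects cells by their structure and records their area, so an overlooked dot changes neither which cells enter the sample nor where their borders lie. Brightfield is the appropriate view for morphology, and fluorescence would add work without improving her answer.

She should calibrate the image scale, sample fields systematically from the same region of each femur, and conceal the strain during tracing. Every profile meeting her morphological criteria should be included, however much red it contains. Areas should then be summarized for each mouse, since the animal is the unit of comparison.

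She can go ahead and compare the strains from her brightfield photographs as planned.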